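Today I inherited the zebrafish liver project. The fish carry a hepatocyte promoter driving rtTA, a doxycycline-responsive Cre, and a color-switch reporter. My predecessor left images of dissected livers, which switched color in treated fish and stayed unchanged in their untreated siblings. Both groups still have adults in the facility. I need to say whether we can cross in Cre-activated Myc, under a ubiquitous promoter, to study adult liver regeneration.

Where else would Myc hurt these fish? Liver images cannot tell me whether Cre fires elsewhere. I remember that Pax8rtTA;TetOCre mice have quiet oviducts off doxycycline yet recombine in thymic epithelium, which overgrows fatally once the RB family is blocked. Our fish might have their own unexpected site.

Myc can drive leukemia, so I'll section thymus and kidney marrow alongside liver, above all in never-treated siblings. I'll count switched cells as a share of each relevant cell type. If either site is labeled, I'll first follow a few Myc fish, induced and uninduced, against Cre-negative siblings.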